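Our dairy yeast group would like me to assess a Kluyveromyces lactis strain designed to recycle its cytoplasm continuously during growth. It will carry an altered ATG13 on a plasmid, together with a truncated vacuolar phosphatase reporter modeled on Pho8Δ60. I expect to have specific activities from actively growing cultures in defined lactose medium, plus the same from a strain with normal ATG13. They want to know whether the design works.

The result I need to prepare for is a near tie. In Saccharomyces cerevisiae, fed and dividing cells with plasmid-borne Atg13-44A show little reporter activity even though autophagy is on. Arresting them with hydroxyurea (HU) brings out a strong signal, and the wild type remains low. I can't assume that for K. lactis, but I should check for it before calling the design a failure.

First, I'll match the strains for vector and medium and get both into log phase. Then I'll dilute to OD600 0.3 and set up three tubes of each. One will hold 4.5 mL of culture and 0.5 mL of fresh 2 M HU, making 200 mM. Another will have no drug. Cells for the last will be washed and starved of nitrogen, which also tells me whether our homemade reporter works. I'll log OD hourly and measure activity at four hours. Since the dose is borrowed from another species, I'll make sure it slows these cells without killing them.

If both strains go up in HU, the comparison is confounded. If neither does, with growth slowed and the starved tubes responding, my wording will be "no detectable induction under these conditions." If just the altered strain goes up, I'll test whether that is bulk autophagy. The S. cerevisiae criterion is a need for Atg17 and none for Atg19, so I'll use the corresponding deletions as far as they apply here.

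The group will want a recycling rate for normal growth, and the HU tube can't supply one. The extra signal most likely comes from enzyme no longer being thinned out so quickly, but HU could be driving additional autophagy in this strain. I'll say it works without the drug only if untreated cells exceed the control in activity or in autophagic bodies in a protease-deficient background.

A reproducible lead in the growing cultures will be enough on its own. With anything less, I'll run the HU comparison before giving a verdict.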